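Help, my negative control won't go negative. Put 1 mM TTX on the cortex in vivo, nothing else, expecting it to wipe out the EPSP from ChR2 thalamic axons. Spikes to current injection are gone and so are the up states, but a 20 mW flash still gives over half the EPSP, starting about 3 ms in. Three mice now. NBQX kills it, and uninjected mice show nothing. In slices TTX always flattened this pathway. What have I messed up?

Probably nothing. In vivo, under strong light, direct EPSPs can persist in TTX alone while indirect ones disappear, so your 3 ms response is what a monosynaptic input should look like. Presumably 20 mW depolarises ChR2 terminals enough to release glutamate without spikes, though why slices usually need 4-AP for this is unclear. Your NBQX and uninjected controls support real, opsin-dependent transmission.

Incomplete block at depth is less likely. Losing spikes and up states shows that TTX reached the local network, though bright light could still fire deeper thalamic axons that contact your cell's deep dendrites.

To confirm, I would check in this order:

1. Look in sections for ChR2-expressing cortical cell bodies, which could mimic thalamic input.
2. If you doubt the block, stimulate the thalamus electrically or through a fibre. That response should vanish under TTX. If it does while the cortical flash still works, direct terminal release is the likely explanation.
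3. If thalamic stimulation still works, check that the dura is open, refresh the TTX and wait another 15 to 20 minutes, or deliver it locally. At 1 mM, concentration is already ample.

Use NBQX and uninjected mice as your negative controls, and TTX alone as your test for direct input, with no need for 4-AP. A power series before and after TTX, say 0.5, 1, 2, 5, 10 and 20 mW with 1 to 2 ms pulses, will show how much light release needs, but classify cells at 20 mW, since dimmer light may miss real connections. Keep these three mice, too: an EPSP that survives verified spike block is itself evidence of a monosynaptic input.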